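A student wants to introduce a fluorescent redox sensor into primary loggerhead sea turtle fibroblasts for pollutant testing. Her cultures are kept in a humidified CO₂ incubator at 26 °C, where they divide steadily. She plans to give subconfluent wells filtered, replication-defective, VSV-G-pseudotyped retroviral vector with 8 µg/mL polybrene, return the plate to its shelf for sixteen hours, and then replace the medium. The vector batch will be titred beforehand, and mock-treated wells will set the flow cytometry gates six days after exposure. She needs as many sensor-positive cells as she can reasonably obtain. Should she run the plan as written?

The first concern with a retroviral vector is whether the cells divide, and these do. Species restriction is possible, but VSV-G mediates entry into a very broad range of vertebrate cells. Polybrene at 8 µg/mL is ordinary, and mock wells should account for autofluorescence. Six days also allows most passively delivered sensor protein to disappear, so positive cells would probably be real transductants.

A nearly negative plate would be harder to interpret, because it could arise with good vector and susceptible cells. Returning the plate to its shelf means that uptake, endosomal trafficking and reverse transcription all take place at 26 °C. The vector's enzymes come from a virus adapted to a warm host, and a titre measured on mammalian cells at 37 °C would not reveal poor performance eleven degrees lower. Steady growth shows only that the turtle's own machinery works there. Particles survive longer when cool, but that seems unlikely to compensate fully for slower entry and DNA synthesis.

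The opposing risk is heat injury. Prolonged culture at 37 °C could harm these fibroblasts, although a single overnight exposure is more likely to be tolerated, and several days of recovery should let any redox disturbance subside before pollutant testing.

The plan as written therefore probably sacrifices positive cells, though the size of the loss is uncertain. She should carry out the sixteen-hour exposure at about 37 °C, then replace the medium and return the plate to 26 °C. Beforehand, she should confirm that a spare well with polybrene survives this treatment and resumes dividing, dropping to about 33 °C if it does not.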